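How can two proteins bind, yet leave a gel filtration column separately? If opposite charges hold them together, even modest salt weakens the attraction while the column dilutes them and draws them apart. The general point is that preparing something for measurement can destroy the feature being sought.

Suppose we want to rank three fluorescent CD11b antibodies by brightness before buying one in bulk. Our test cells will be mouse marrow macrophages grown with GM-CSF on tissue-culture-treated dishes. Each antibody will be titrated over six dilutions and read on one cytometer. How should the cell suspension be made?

A vulnerable feature again has to survive processing, and any that is lost will look absent from the outset.

- The column run matches detachment.
- The fragile contact matches the antibody's binding site.
- Apparent failure to bind matches dim staining, which could make us reject a good antibody.

The mechanisms differ, so lowering salt is no remedy here. Accutase for five minutes at room temperature plus ten at 37°C reduces CD11b staining, probably through proteolysis. Limit it to ten minutes at room temperature, collect into cold medium with 10% serum, and gently scrape off and pool the many remaining cells. Because antibodies may be affected differently, check each on cells scraped after 15 minutes in EDTA on ice. If Accutase dims any beyond replicate variation, shorten the digestion or rank them on the EDTA harvest.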